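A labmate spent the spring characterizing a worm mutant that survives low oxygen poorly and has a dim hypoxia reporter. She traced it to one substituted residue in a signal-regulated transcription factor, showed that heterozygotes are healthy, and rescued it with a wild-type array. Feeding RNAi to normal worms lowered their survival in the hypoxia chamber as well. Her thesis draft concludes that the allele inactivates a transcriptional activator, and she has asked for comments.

The missing experiment is RNAi in the mutant itself. A switchable factor trapped as a repressor could give all these results, because trapping it and removing it both block protective induction. She should treat mutant and wild type, include empty vector, and verify knockdown. A brighter mutant would mean its protein actively suppresses the reporter, even if survival stays poor. To learn the normal role, she should measure endogenous targets in nulls and wild type, in both air and low oxygen. Meanwhile, the draft should claim neither inactivation nor an activator.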